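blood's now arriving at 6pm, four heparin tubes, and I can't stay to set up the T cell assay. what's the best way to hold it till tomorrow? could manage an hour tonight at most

Keep it as whole blood at room temperature, about 18 to 22 °C, and isolate the PBMCs first thing tomorrow. Heparinised blood held for 14 to 16 hours is usually fine for polyclonal T cell stimulation. Invert the tubes gently and leave them capped, on their sides in a secondary container, away from light. Avoid both the fridge and the incubator, which worsen recovery. Check the draw time too, as you want to process within 24 hours of that.

The main overnight problem is that granulocytes become activated, contaminate the PBMC layer and can suppress T cell responses. If you have ten minutes at the hood, diluting the blood 1:1 with room temperature RPMI in sterile 50 mL tubes helps limit this. Leave the Ficoll out in the dark as well, so it's ready for the morning.

Tomorrow, dilute the blood if you haven't already, layer it and spin at 400 g for 30 minutes with the brake off. Expect a somewhat lower yield and perhaps a redder interface. If you're purifying T cells by negative selection, most kits will remove the stray granulocytes. For whole PBMC assays, CD15 depletion will deal with heavy contamination.

Isolating tonight is better if you're measuring weak antigen-specific responses or comparing with donors processed fresh, but it only realistically fits into an hour with SepMate tubes and everything laid out beforehand. Spin those at 1,200 g for 10 minutes with the brake on, wash twice, and rest the cells at about 2 million per mL in complete medium at 37 °C with 5% CO2. Recount before plating.

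If 6pm deliveries are going to be the norm, use the same holding method for every donor and record the time from draw to isolation.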